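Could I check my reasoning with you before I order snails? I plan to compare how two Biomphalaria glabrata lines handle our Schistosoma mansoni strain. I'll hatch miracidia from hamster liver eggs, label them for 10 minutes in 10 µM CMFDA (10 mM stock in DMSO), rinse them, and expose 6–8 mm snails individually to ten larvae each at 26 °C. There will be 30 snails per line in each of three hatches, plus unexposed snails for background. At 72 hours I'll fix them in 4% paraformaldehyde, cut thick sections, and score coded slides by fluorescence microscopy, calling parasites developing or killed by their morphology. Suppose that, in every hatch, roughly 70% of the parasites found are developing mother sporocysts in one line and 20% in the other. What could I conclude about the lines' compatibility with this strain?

Let's start with what we are dividing: developing parasites over parasites found. Both lines share the hatch, dye, dose, size range and temperature, so we need to ask what else could differ between them.

Detection is the main candidate. A living sporocyst should retain enough CMFDA to be found at 72 hours, whereas a killed one may lose fluorescence or be cleared. We can't assume that this cancels, since the lines may clear dead larvae at different rates. But 70% against 20% is about a ninefold difference in odds. To create that from equal survival, we would need to find dead larvae, relative to live ones, nine times less efficiently in the first line. That is a lot to ask, particularly as the line that kills more probably also clears faster, which would shrink the gap. Larvae that never penetrate are missing too, so we should record developing sporocysts per exposed snail from the same slides.

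Next, could the label be responsible? We have a brief exposure with only 0.1% DMSO, followed by a rinse, and both lines receive the same larvae. Mild harm could lower survival in both, but it would have to act very selectively to produce this contrast in every hatch. Differences in tissue autofluorescence are covered by unexposed snails from each line and by scoring on morphology.

So we could conclude that the first line is substantially more compatible with this strain at the early mother sporocyst stage, and that the second kills a much larger share of the larvae that enter. The percentages describe parasites recoverable at 72 hours, rather than infection prevalence or eventual cercarial output. With ten larvae each, many snails in the less compatible line could still become infected. For the comparison you want, the plan is sound, and I would order the snails.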